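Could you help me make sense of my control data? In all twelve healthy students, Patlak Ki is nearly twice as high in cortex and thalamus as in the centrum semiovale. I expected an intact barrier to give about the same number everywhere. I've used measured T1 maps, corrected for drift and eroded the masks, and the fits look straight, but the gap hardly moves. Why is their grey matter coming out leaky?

Their grey matter almost certainly isn't leaky. A ratio approaching two is plausible in healthy brain, because Ki depends on how much vessel wall there is as well as how tight it is. At these low leakage rates, Ki approximates the permeability-surface area product per unit of tissue. Cortex and thalamus have roughly two to three times the capillary density of deep white matter, so an equally intact barrier gives a higher number. That explains why the gap appears in all twelve and survives your corrections.

The quickest check uses the plasma volume, vp, which you already have as the Patlak intercept. Compare the grey to white ratio for vp with that for Ki. If both are around two, vascularity is probably enough to account for the difference. Use regional or group averages, because voxelwise ratios are very unstable. Don't expect an exact match, since vp includes larger vessels that add volume but little exchange surface.

If the Ki ratio clearly exceeds the vp ratio, try refitting without the first minute or two after injection, if you haven't already, because flow and bolus timing can bias those points. Residual signal from pial vessels and CSF can also inflate cortical values, but the agreement with the eroded thalamus argues against that here. For scale, healthy values are commonly of the order of 0.0001 to 0.001 per minute, sometimes a few times higher, and depend so heavily on method that your own controls are the best reference.

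I would keep the pipeline as it is and compare each region with the same region across groups, reporting Ki and vp together. Give the Ki differences with and without vp as a covariate, since capillary loss in patients could mask a rise in permeability. Whether vp rises or falls in diseased white matter is unsettled, so check the direction in your data. Lesions can have fewer, wider vessels that hold more plasma per unit surface, so Ki divided by vp is only a rough secondary measure, and a difference that vanishes after adjustment doesn't rule out leakier vessels. Avoid relying on a whole-brain average, which shifts with the proportion of grey and white matter, and add age-matched controls if your patients will be older than these students.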